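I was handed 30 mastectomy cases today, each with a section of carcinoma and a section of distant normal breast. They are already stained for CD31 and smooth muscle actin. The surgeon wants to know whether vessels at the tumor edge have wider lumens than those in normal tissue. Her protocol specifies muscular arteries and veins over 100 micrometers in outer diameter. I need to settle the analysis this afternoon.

The natural first move is to trace the CD31 lining and measure the lumen, provided it shows the relevant vessels in both tissues. I would doubt that for a capillary count. Normal lobular capillaries can carry CD36 without detectable CD31, while carcinoma vessels generally stain for CD31, so that comparison calls for validated vessels with either marker. Not every laboratory finds this, and anyone counting capillaries should test it on their own sections.

This protocol, though, takes only large muscular vessels. Those ordinarily express CD31 in normal breast too, and I can recognize their walls independently. Missed capillaries would never have qualified, so I have no reason to add CD36.

I will use the slides as they are. I will locate eligible vessels by their actin-positive walls, confirm the CD31 lining as I trace it, and record the lumen's short axis to limit the effect of oblique cuts. Then I will take each patient's median at each site, keeping arteries and veins separate, and compare the paired values.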